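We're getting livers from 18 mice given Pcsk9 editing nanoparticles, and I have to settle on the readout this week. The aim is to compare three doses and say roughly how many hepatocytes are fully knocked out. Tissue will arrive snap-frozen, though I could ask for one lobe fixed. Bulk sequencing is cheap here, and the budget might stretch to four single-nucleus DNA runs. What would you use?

I'd use bulk amplicon sequencing on all 18 livers, sampling the same lobe, because comparing doses needs replication across mice. Add a PCSK9 ELISA and cholesterol if you can request plasma now.

Bulk understates hepatocyte editing because other cells contribute DNA, and polyploidy prevents a simple conversion to complete knockouts. For that estimate, spend two or three single-nucleus runs on a representative animal per dose, after testing nuclei isolation. Sorting 4N and higher nuclei enriches for hepatocytes, though binucleate cells and allele dropout keep the answer approximate. If bulk editing in those sorted nuclei is nearly complete, skip the runs.

Frozen tissue suits both methods. Take the fixed lobe for histology, but don't rely on PCSK9 staining to count knockouts, since the protein is secreted.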